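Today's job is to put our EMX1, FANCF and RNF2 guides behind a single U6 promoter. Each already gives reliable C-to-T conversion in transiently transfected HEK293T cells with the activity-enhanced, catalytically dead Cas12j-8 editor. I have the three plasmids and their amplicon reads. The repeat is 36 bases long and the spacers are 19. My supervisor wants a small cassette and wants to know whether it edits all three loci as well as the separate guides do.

Does anything need to cut these guides apart for the editor? The biochemistry suggests so, because inactivating RuvC also stops Cas12j processing arrays in a tube. Yet that predicts cellular editing poorly. In HEK293T I can expect roughly single-guide performance from repeats and spacers, and editing should survive without a 3′ ribozyme. Two tRNAs would lengthen my insert by about 80% with no established need.

I will build U6, repeat, EMX1 spacer, repeat, FANCF spacer, repeat, RNF2 spacer, terminator. The insert is 3 × 55 + 7 = 172 bases, plus cloning ends.

The precedent is slim, so I will run it in replicate beside each single plasmid and all three mixed, fixing editor and total guide DNA. For each locus I will divide array editing by control editing at the same cytosine. If it matches the mixture within replicate variation, I am finished. If both fall below the singles, I suspect dose or competition. Only an array-specific deficit justifies trying a new order, a terminal repeat or a ribozyme, with tRNAs last. Success will not prove that the dead protein processes RNA.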